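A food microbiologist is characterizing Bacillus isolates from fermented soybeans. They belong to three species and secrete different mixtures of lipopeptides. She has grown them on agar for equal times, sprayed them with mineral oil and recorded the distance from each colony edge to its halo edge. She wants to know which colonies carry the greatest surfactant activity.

1. The lipopeptide mixtures differ, so why does that matter? Less soluble molecules may travel poorly, leaving a highly active colony with a narrow halo.

2. What should she add? She should vortex each unsprayed colony in 500 µL of water, place 20 µL on Parafilm, and measure drop width after one minute against water and 1% SDS. Greater spreading shows greater extract activity, with no agar to cross.

3. Can she test only the halo leaders? No, because she could miss the best extract. The frequency of misranking is unknown, so every isolate needs both measurements.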